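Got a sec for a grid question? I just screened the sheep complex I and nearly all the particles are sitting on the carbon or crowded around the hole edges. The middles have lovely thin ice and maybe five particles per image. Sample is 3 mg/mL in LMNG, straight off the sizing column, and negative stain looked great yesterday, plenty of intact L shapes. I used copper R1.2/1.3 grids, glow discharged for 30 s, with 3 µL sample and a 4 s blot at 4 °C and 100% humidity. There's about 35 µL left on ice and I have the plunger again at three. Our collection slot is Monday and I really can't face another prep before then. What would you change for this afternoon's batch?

I'd aim for thicker ice and apply the sample twice. Most likely the hole centres are too thin for complex I, while the carbon is soaking up much of your protein. If you can, check thicker squares on the existing grids first. Particles in those centres implicate thickness, whereas empty holes point to carbon binding.

Spin the sample cold for five minutes, then make six grids, using 27 µL:

- Make two with a 2 s and a 3 s blot, changing nothing else.
- Make three with double application to saturate the carbon. Apply 3 µL, wait 30 s, side-blot without drying, add another 3 µL and blot for 2.5 to 3 s.
- Make one on a 2 nm continuous carbon or graphene oxide support, if you can borrow one, diluting to about 0.2 mg/mL. Glow discharge thin carbon for only about 10 s. This is your best fallback, at some cost in contrast and possibly views.

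If anyone has all-gold or R0.6/1 grids, swap them in for a couple, since gold removes the carbon sink and smaller holes help retain thicker ice. I wouldn't risk concentrating 35 µL.

Screen today if possible, keeping the remainder on ice for repeats. On Monday, choose the thinnest ice that still holds intact particles. If only the rims are populated, targeting those can still give a usable dataset.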